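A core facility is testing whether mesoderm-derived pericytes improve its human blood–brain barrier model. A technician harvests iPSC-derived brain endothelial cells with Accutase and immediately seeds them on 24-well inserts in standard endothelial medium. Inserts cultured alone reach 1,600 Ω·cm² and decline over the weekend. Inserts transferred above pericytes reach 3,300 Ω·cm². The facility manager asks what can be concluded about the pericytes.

**Question 1. Why does the doubling fail to establish barrier induction?**

The cells were replated without ROCK inhibitor, which can cost a monoculture roughly half its resistance. Pericytes can reverse this plating stress and produce the same pattern. Passing 1,500 Ω·cm² does not exclude it, and neither does normal junction staining.

**Question 2. How should the technician prepare a fair control?**

He should include 10 µM Y-27632 at seeding, for fresh cells as well as thawed ones, to support attachment and spreading. After 24 hours, he should replace the medium above and below the filter with drug-free endothelial medium. Coculture inserts get identical treatment and meet the pericytes only after that change.

**Question 3. Which outcome would separate the two explanations?**

He should test plating with and without inhibitor, each with and without pericytes, using duplicate inserts from three or more differentiations for seven days. A benefit confined to untreated cells, ending near the treated monoculture, indicates rescue. A benefit beyond a high, steady control supports enhancement. Rescue has not been established across lines, and small real gains remain possible.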